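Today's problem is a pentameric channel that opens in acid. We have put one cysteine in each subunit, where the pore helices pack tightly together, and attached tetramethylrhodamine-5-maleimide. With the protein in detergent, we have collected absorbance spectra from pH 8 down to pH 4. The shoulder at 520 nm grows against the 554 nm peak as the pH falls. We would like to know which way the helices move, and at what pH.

You may want to say that they converge, since stacked dyes absorb at 520 nm. But stacking takes room to turn. This dye has almost no linker, so a tight bundle can hold neighbors close yet misaligned. Loosen the bundle, and they may stack better while the helices separate. Evidence for that explanation is narrow, so calibrate the shoulder against known closed and open states.

For separation, use energy transfer between identical dyes, or homo-FRET, which depolarizes emission. Label one batch at 0.05 dye per subunit and another at 0.5. Titrate both and calculate anisotropy, r = (IVV − G·IVH)/(IVV + 2G·IVH). The letters give excitation and emission polarizer orientations, and G = IHV/IHH.

If the heavy batch climbs toward the sparse one, the sites are separating, provided two checks pass. Sparse anisotropy must stay flat, excluding effects on individual dyes. Mean lifetimes must stay constant across batches and pH, because quenching also raises anisotropy. Finally, fit separate sigmoids to anisotropy and the shoulder, compare both with channel activity, and favor the anisotropy midpoint.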